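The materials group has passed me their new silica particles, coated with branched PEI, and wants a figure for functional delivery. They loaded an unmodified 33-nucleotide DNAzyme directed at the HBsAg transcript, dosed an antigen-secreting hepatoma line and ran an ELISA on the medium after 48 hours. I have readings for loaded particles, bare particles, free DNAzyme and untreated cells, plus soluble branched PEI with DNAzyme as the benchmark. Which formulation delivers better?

I cannot rank these by antigen loss yet. The benchmark itself may lose 50-60% of its HBsAg with no cleavage at all, since branched PEI and DNA of this size can suppress the readout once combined. Whether PEI fixed to silica does so is unknown to me. Bare particles and free DNAzyme cannot settle it, because neither contains the combination. Good viability or steady HBeAg would not settle it either.

Each formulation needs its own reference, loaded with an unrelated, unmodified, single-stranded 33-mer at equal DNA dose and polymer-to-DNA mass ratio. For each carrier I will calculate one minus the ratio of the DNAzyme reading to its reference reading. I will keep the comparisons with untreated cells visible, as the correction assumes that the two effects multiply.

I also want a PEI-free reagent on the plate, a fluorescent strand to confirm entry, and RT-qPCR across the cleavage site. The better vehicle will lower RNA and antigen relative to its own reference, ideally while that reference stays close to untreated.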